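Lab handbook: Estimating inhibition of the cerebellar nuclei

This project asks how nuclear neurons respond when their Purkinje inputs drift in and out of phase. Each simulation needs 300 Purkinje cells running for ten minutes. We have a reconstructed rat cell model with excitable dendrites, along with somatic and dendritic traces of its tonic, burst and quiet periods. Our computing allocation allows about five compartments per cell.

Give each small cell a long, thin, active cable between its soma and dendrites, and tune it before wiring the network. Simply collapsing the tree shortens it and can delete the tonic period, so the nuclei would receive artificially bursty inhibition.

1. Retain the soma and form three dendritic cylinders in series, using radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. This approximately preserves axial resistance.
2. Add the cable with dendritic membrane properties, starting at 400 µm by 3 µm in diameter. It supplies separation that extra load cannot.
3. Scale dendritic capacitance, calcium shell depth and all channel and transporter densities by C, the ratio of original to reduced dendritic area, to replace lost membrane.
4. Sweep cable length, recalculating C, until all three periods survive. This matters most, and the answer depends on axial resistivity. Search both ways for missing bursts, because either extreme can abolish them.
5. Fit any potassium accumulation rate starting from its original value divided by C, because fast accumulation truncates tonic firing.
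6. Compare synaptic responses with the reconstruction, because the cable is artificial and only lightly validated.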